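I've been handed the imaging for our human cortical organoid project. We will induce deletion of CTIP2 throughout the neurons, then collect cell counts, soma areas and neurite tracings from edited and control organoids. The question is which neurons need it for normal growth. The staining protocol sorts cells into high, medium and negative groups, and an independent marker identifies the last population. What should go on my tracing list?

All three groups belong there, or I could miss a phenotype. Supposedly Brn3b-negative mouse M1 cells shrink after developmental Brn3b deletion, though CTIP2 may behave differently. I'll count my negative population and compare its morphology between genotypes at matched depths.

I'll also run one in situ batch, using confirmed knockout cells as background. If most control cells in that population exceed it, I'll call them low-expressing and delete CTIP2 only there. If some do, I'll treat them as possibly mixed. If none do, I'll write "undetected" and explore earlier expression or indirect causes for any change.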